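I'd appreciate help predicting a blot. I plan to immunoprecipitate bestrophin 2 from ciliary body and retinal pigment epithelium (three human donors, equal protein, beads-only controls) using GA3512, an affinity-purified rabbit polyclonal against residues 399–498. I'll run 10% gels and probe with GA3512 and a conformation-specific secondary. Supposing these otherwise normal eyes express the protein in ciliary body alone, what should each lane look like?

Let's begin with what immunoprecipitation and blotting need. They work most simply on a soluble protein with a distinctive epitope that is accessible both in the lysate and after denaturation. Best2 is a membrane channel, so we need an ordinary detergent extraction, but residues 399–498 lie in its cytoplasmic tail. That should be accessible, and a polyclonal against 100 residues should recognise several linear epitopes.

Could we pull down a relative as well? Retinal pigment epithelium expresses Best1, and using the same antibody twice would carry any cross-reaction with Best1 or Best3 through to the blot. For that to mislead us, we would need both shared epitopes and a similar band position. Bestrophins are conserved mainly over their first 360 or so residues, while our antigen lies in the divergent tail. Full-length Best1 and Best3 are also about 68 and 76 kDa, against about 57 kDa for Best2, and a 10% gel separates those. Mistaken identity is therefore unlikely.

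Next we consider the rabbit heavy chain, which elutes with our sample and runs at roughly 50 to 55 kDa. An ordinary secondary could bury Best2 under that signal. Ours recognises the native probing antibody and largely ignores denatured IgG, so with thoroughly reduced and denatured samples we expect a trace at most. Any residue would appear in the antibody lanes from both tissues, though not in the beads-only lanes.

So, for each of the three donors, we draw a band at roughly 57 kDa in the ciliary body immunoprecipitate, probably varying in strength with the donor and tissue preservation. We draw no corresponding band in the retinal pigment epithelium immunoprecipitate, and we leave the beads-only lanes from both tissues blank. If we add input lanes, ciliary body may show a weak band or none without enrichment, and retinal pigment epithelium should have no Best2 band.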